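**Reading a short list of hits**

"Only one regulator matters in this tissue" is an easy misreading of a pooled motif test, which asks whose DNA binding sites are disrupted by variants affecting chromatin opening. Regulators confined to one cell type get drowned by unrelated variants, and can emerge when each cell type's regions are tested separately. Generally, a weak overall signal needn't mean weak components.

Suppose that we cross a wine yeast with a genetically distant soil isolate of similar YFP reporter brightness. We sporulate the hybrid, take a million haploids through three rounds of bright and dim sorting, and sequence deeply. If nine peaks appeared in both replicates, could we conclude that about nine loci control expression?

No, because this test also merges contributors before judging them.

| Motif test | Yeast cross |
|---|---|
| All regions together | A block inherited whole |
| One cell type's signal | One allele's effect |
| Unrelated variants dilute it | An opposing neighbour subtracts from it |
| Regulators are missed | Loci are missed |
| Split by computation | Split by recombination |

Nine is a minimum. Balanced blocks would be silent in both replicates, and reanalysis cannot supply missing crossovers.

**What to learn:** Intercrossing before selection can uncover more loci, beyond improving resolution, probably because linked alleles often oppose each other. Extra sorting largely magnifies each block's net effect, so meioses have first claim on your time.

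**What to do:** Randomly mate unsorted spores in large numbers and sporulate, twice over, before sorting as planned. Findings differ among laboratories, so compare the one-meiosis and three-meiosis counts, using control pools sorted without regard to fluorescence to set equal false discovery rates.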